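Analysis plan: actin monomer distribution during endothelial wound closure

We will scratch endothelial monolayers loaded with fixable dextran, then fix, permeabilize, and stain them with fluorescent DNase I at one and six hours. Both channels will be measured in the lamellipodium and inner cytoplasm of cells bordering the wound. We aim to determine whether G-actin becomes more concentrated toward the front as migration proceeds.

The primary outcome will be E, the lamellipodial DNase I/dextran ratio divided by the inner ratio, excluding nuclei and pixels with negligible dextran. Because the probe also labels pointed ends and mitochondria, redistribution of either could change E without any change in monomer.

Each time point will therefore include sister monolayers extracted alive for 3–5 minutes with 1% Triton X-100 in isosmotic stabilizing buffer containing phalloidin and taxol, washed once, and then fixed. Both arms will share staining, acquisition, and background subtraction, with about twelve cells per arm in each replicate culture.

For every region and time, we will report f, the extracted arm's mean DNase I intensity divided by the fixed-first arm's, without dextran normalization. Greater inner f will indicate that E is probably too low. Greater lamellipodial f will flag possibly artifactual enrichment. Sparse growth cone evidence suggests the former, but we will not assume it for endothelium.

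R × (1 − f), where R is the regional DNase I/dextran ratio, is unvalidated and will be exploratory, with both arms bootstrapped.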